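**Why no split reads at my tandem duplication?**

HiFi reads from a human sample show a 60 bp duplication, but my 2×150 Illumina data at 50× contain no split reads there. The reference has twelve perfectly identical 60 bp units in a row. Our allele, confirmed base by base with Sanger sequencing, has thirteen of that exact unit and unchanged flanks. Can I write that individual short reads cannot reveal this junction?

**Best answer:** Yes. That explanation is risky when it rests only on absent support, because duplications often create distinctive junctions that few correctly sequenced reads cross. You would then need to measure both distinctiveness and error-free coverage on the alternative allele.

You, however, have verified the sequence. Adding one exact unit to a perfect 720 bp array produces no 150 bp window that the reference lacks. Even a flawless read would align end to end and gain nothing from splitting. Write your sentence, and cite the long reads and Sanger data for the extra copy.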